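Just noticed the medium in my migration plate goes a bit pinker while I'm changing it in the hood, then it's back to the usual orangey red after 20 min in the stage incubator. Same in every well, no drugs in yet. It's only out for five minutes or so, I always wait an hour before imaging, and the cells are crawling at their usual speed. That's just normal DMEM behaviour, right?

Yes, that's completely normal. DMEM is buffered with bicarbonate, so it loses CO2 in room air, the pH rises a little and the phenol red turns pinker. Back in the stage incubator, the CO2 dissolves again and the colour returns.

Five minutes out is fine, and since the colour recovers in 20 minutes, your hour's wait leaves plenty of margin for both pH and temperature to settle. With the cells crawling at their usual speed, there's nothing to change.

When you start adding drugs, make the dilutions in medium that has been warmed and equilibrated in the incubator with the cap loose, and handle the vehicle wells the same way. That keeps the brief shift small and equal across the plate. Otherwise, carry on as you are.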